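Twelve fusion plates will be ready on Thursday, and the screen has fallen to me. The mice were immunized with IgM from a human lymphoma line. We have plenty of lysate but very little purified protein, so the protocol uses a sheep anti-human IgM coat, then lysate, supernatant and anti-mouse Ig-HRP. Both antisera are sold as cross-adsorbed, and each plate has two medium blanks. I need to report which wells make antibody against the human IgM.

What could keep mouse antibody in a well, apart from the antigen? The sheep coat could. Its label says cross-adsorbed, but mouse Ig adsorbents are mainly IgG, so antibodies to epitopes common to human and mouse μ chains may still be there. Any IgM secretor would then look like a hit, while my medium blanks stayed perfectly clear.

I therefore need a second readout that is blind to IgM. I will order protein G-HRP today, together with an F(ab')2 version of the capture antibody, because protein G would stick to whole sheep IgG across the plate.

Before Thursday, I will put unrelated mouse IgM and IgG through both formats at roughly supernatant concentrations, plus and minus lysate, with a few uncoated wells. Color from IgM that needs only the coat means cross-capture. I know of little formal evidence on how common this is, so our own lot has to answer the question. The protein G format passes if that IgM sits at baseline and a proven mouse IgG against human IgM still shows up.

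On Thursday, I will split each supernatant between the two formats. I am keeping anti-mouse Ig because it picks up weak IgGs that protein G could lose.

On Friday, I will isotype everything that scored and repeat it without lysate. Double positives that go blank without lysate become my IgG candidates. For wells that scored only with anti-mouse Ig, an IgG isotype suggests a weak hit worth following, whereas an IgM isotype leaves specificity unknown. If we want those IgMs, I will coat some purified antigen directly and test them there, since the sheep serum would catch true binders too.

The remaining purified protein is for confirmation, along with IgM-positive and IgM-negative cell lines. Needing lysate does not rule out a target that was captured along with the IgM.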